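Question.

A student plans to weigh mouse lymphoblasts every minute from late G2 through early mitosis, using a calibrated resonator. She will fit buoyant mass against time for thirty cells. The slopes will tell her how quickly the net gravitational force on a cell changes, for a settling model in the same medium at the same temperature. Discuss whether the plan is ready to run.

Model answer. The plan relies on a total with several contributors, which causes trouble when all of it is assigned to one. For example, NADH consumption overstates the activity of respiratory complex I if a contaminating enzyme also consumes NADH. Similarly, early mitotic swelling probably brings in solutes that inflate a mass slope read as biosynthesis. Such a claim would need swelling inhibited and translation shown to be unaffected.

This student, however, wants the net gravitational force, which is buoyant mass multiplied by gravitational acceleration. Her cells may well swell, but any solute that they gain contributes to that force as legitimately as protein does. The total is exactly what she needs. She should run the plan on untreated cells, fit the slopes, and multiply them by 9.81 m/s².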